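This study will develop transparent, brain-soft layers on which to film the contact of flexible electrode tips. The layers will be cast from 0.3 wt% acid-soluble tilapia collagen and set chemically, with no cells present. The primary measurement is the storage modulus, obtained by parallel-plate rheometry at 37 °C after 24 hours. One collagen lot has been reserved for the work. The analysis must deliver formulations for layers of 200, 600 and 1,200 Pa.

The standard design would double EDC from a few millimolar at an NHS:EDC ratio of 0.5 and fit one line. However, that ratio gives a nonlinear response, and the lowest doses yield no usable gel.

We will therefore hold the molar ratio at 0.1 and calibrate at 22, 50 and 100 mM EDC, anticipating about 150–1,500 Pa. Collagen will be used from its pH 3 solution, at constant NaCl and without neutralizing buffer, to preserve clarity. We exclude 10 mM as too weak to set stably. Doses above 100 mM are unnecessary because the modulus approaches a ceiling and stays there, so no peaked curve will be fitted.

Samples will qualify if they are transparent and their storage modulus exceeds their loss modulus at all swept frequencies. Each target dose will be interpolated within the 22–50 or 50–100 mM segment, as the upper segment should be flatter. NHS will be one tenth of that dose.

Support for this window is limited to one collagen source, so each calculated formulation will be cast and measured before use.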